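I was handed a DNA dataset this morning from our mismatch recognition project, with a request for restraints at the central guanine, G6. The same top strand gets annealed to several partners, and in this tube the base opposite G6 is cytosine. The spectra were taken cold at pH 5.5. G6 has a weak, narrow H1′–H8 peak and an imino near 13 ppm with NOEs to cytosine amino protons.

Can I trust that weak NOE? I would hesitate if G6 faced another guanine, because the two could swap between syn and anti and smear out the strong syn peak. In this sample, though, it faces cytosine. The narrow line and the imino contacts also fit a normal Watson–Crick pair, so the weak peak simply reflects a long distance.

I'll set G6 to anti, add the three standard G–C hydrogen bonds, and convert its NOEs with the usual r⁻⁶ calibration. I have no reason to order a modified strand.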